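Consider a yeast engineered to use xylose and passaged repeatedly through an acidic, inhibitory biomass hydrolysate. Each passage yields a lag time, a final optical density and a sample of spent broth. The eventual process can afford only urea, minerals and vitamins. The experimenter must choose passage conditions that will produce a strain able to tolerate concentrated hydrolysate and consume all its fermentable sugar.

Evolve most lines with 10 g/L yeast extract, restart at OD600 0.1 or lower, and screen in process medium afterwards. This follows from counting doublings.

Let a passage begin at density S and end at F. It provides log₂(F/S) generations. Since hexoses and acetate are used first, xylose growth begins only at some intermediate density X. The generations spent on xylose are therefore log₂(F/X) when F exceeds X, and zero otherwise.

If process nutrients cap F below X, any number of passages gives zero generations on xylose. Survival and lag can still improve, so the experiment looks successful. Rich supplementation aims to lift F beyond X.

Lowering S adds generations and removes the protection that crowding gives unadapted cells, but it cannot by itself lift a nutrient ceiling.

Nothing in rich medium demands growth on urea, so only some descendants will manage both. Hence, test isolates from every line in concentrated process medium, prioritising xylose removal and biomass over lag.

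This explanation is plausible but unproven. Assay your spent broth: if cheap medium already permits xylose exhaustion, enrichment may add little.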